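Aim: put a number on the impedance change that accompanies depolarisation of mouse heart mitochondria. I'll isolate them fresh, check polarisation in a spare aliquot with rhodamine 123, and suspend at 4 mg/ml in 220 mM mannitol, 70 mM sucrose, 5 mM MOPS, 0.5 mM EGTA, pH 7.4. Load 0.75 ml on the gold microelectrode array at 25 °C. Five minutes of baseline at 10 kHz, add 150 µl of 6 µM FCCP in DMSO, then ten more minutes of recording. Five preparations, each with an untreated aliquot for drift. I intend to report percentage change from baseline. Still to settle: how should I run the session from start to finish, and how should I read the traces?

Adding 150 µl to 750 µl makes the suspension about 17% DMSO. That dilutes the ions, raises viscosity and perturbs membranes, so impedance will probably jump by tens of percent even without FCCP, swamping the depolarisation signal. An untreated aliquot cannot correct for this.

Instead, I'll add 1.5 µl of 0.5 mM FCCP, giving 1 µM in 0.2% DMSO. I'll energise all aliquots with glutamate and malate, wait for a stable baseline, and run FCCP and matched vehicle in alternating order, confirming depolarisation with rhodamine in parallel. Mitochondria-free buffer gets both additions too. Excluding mixing transients, I'll report the FCCP plateau's percentage change minus the vehicle's, averaged across five preparations.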